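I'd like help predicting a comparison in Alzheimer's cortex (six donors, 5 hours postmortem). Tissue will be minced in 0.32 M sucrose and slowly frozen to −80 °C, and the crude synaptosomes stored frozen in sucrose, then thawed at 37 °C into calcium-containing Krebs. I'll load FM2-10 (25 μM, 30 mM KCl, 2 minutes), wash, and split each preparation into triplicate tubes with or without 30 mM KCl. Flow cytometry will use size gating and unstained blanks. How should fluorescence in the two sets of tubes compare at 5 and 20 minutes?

The detail that stands out is that this postmortem material is frozen twice, while FM dye cycling requires sealed terminals that can polarize and admit calcium. However, slow freezing in isotonic sucrose followed by rapid thawing preserves a useful fraction of working terminals, and five hours is a short postmortem delay. Damaged particles will contribute background staining, but equally to both sets of tubes. That should shrink the percentage difference without removing or reversing it.

I would therefore expect lower fluorescence in the KCl tubes at both times. Loading labels recycling vesicles, and the second depolarization makes them fuse again, releasing FM2-10, which leaves membranes readily. Most of the evoked loss should have occurred by 5 minutes. At 20 minutes the stimulated tubes should be as dim or somewhat dimmer, while the controls will also have faded through spontaneous release and dye washout, so the gap need not widen. Destaining will be partial. Compare gated median fluorescence against the time-matched control, averaging triplicates to give six donor pairs.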